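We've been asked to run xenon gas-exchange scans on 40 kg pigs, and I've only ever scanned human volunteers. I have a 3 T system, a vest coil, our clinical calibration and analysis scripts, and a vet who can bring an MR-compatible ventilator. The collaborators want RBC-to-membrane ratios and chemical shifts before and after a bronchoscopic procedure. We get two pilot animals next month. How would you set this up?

Keep your hardware, but adapt the scripts first. The pig RBC peak lies near 207 to 211 ppm rather than 218, with membrane still near 197. Change starting values, bounds and excitation frequency, and prioritize spectroscopy, since human Dixon timing won't transfer.

Use propofol, 8 mL/kg breaths, 5 cmH2O PEEP and a fixed 30% oxygen. Deliver about 500 mL of xenon mixture through a valve at the endotracheal tube, from end-expiration, for an eight-second hold. Recalibrate flip angle with the vest snug.

Use the first pig for fitting and repeatability, and the second for a full rehearsal, with triplicate spectra and blood gases at each timepoint. Before both sets, recruit and allow 20 minutes on baseline settings, because suction and extra oxygen can mimic a treatment effect. Unlike in humans, oxygen lowers the pig RBC shift, apparently even at full saturation, and may raise the ratio. Track arterial oxygen pressure, and check the size by switching the first pig to 100% and back.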